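A dish of cells can give exactly its baseline reporter glow while carrying a busy receptor. The receptor drives one pathway that raises the messenger cAMP and another that lowers it, and you see only the balance.

Or take a kinase that remodels a tiny share of some abundant protein complex. Isolate all copies of the complex, and the untouched majority swamps the altered few. Either way, the overall reading is quiet while one component is doing a great deal. Now for a scheduling problem.

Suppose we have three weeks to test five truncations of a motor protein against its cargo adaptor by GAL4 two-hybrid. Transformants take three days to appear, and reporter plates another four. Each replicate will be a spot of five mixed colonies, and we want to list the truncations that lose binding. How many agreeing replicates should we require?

Look inside that replicate. It blends individuals, and blending obscures whatever only a few of them do. Our colonies resemble the complexes more than the opposed pathways, so there's nothing to block. They need separating. A real interaction can register in only 5–20% of colonies, although we don't know how often that happens. Many spots would then hold no responder, and demanding agreement would put true binders on your list of losses.

So drop that requirement, and schedule two independent transformations. From each, patch 100 single colonies per pair and per empty-vector control. Read them on the same day, and compare the positive fractions by Fisher's exact test. What has to repeat is the excess over background.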